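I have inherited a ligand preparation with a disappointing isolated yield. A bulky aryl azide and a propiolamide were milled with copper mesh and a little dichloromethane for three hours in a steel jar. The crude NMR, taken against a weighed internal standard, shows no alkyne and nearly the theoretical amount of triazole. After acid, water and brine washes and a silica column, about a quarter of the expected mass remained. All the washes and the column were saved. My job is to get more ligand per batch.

Bulky partners and a short run on mesh make me think of poor copper activation. That problem leaves starting material unreacted, and it is the reason to add an equivalent of sodium ascorbate and mill for 6–8 h. Here, though, the alkyne is gone and the internal standard accounts for it as triazole. The reaction has finished, so neither a reductant nor extra hours can make more. I will keep the milling conditions and trace an ordinary purification loss.

1. I will check the arithmetic, including the starting amount, product molecular weight, mass of standard and flask tare. I will also confirm that the NMR relaxation delay was long enough for integration.

2. I will examine the acid wash, because a ligand with a basic site can pass into water as its salt. After confirming that the starting azide was free of sodium azide, I will make the wash mildly basic in the hood and extract it with ethyl acetate. I will extract the water and brine separately.

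3. I will flush the saved column with a more polar eluent and check the eluate by TLC, since coordinating compounds often cling to silica.

4. I will quantify triazole in each recovered portion by NMR against the same standard, then compare the sum, including the isolated material, with the crude amount.

5. If some is still missing, I will repeat the batch at the same small scale, with the usual azide stability checks and shielding, and assay after every transfer, wash and filtration.

6. I will change whichever operation loses the product. That could mean replacing the acid wash with aqueous EDTA, strengthening the eluent or rinsing the drying agent more thoroughly.

Finally, I will dry the purified ligand to constant mass, confirm its purity, and record the NMR and isolated yields separately.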